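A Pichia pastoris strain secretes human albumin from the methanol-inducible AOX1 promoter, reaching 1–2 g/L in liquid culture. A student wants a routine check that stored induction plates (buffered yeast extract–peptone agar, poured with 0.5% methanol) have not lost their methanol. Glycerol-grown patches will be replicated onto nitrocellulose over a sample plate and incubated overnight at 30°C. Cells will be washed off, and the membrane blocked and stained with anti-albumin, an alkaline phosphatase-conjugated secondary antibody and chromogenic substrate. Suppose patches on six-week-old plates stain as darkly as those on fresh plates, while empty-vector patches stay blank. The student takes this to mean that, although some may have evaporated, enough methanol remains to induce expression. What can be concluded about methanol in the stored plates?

The proposed check has the appeal of testing the plates by the job they do. The stain, however, registers albumin accumulated on a membrane overnight, which is several steps removed from methanol in the agar. The blank empty-vector patches rule out cross-reacting yeast material and endogenous phosphatase, so I accept that the colour represents albumin. They cannot show that making it required methanol, because those cells have no albumin gene to express under any conditions.

What matters, then, is what this strain would do on a plate with no methanol left. AOX1 is repressed by glycerol and strongly induced by methanol, but it is not silent when both are absent. Once the transferred cells use up their residual glycerol, the promoter is derepressed and can run at a small fraction of its induced level. Yeast extract and peptone supply amino acids and energy, so protein synthesis can continue.

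That low output would be harmless if it stained faintly, but this is a strong producer paired with a sensitive detector. A titre of 1–2 g/L is 1–2 µg per microlitre. Even a hundredth of that is 10–20 ng per microlitre, and an alkaline phosphatase blot can detect around a nanogram in a spot. Liquid titres translate only roughly to an overnight patch, but the nitrocellulose collects protein directly beneath the cells for the whole incubation. Chromogenic development also levels off, so very different amounts can look equally dark. A plate with no methanol could plausibly match a fresh one.

The student's allowance for some evaporation does not resolve this, since even the modest claim that enough remains to induce assumes that uninduced patches would be visibly paler. That has not been measured. The stored plates may be perfectly good, but this result would show only that they support detectable albumin secretion, leaving their methanol content undetermined.

Before adopting the check, I would require the same producing strain to be run on otherwise identical plates poured without methanol, alongside fresh and stored plates, with all membranes developed together. If the methanol-free patches are dark, the cell load and development time should be reduced until they are clearly paler than those on fresh plates. Only then should dark staining count as evidence that methanol remains.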